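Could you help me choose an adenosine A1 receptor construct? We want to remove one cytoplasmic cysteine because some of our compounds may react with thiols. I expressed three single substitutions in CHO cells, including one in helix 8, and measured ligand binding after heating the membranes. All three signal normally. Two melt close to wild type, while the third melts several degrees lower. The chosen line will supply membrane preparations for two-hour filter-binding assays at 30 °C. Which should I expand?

Choose from the two more stable mutants, using the ranking you have.

Membrane rankings of cysteine mutants can mislead when the receptor is going to be purified into detergent. Losing a palmitoylated cysteine may cost little in a bilayer and a great deal in a micelle, so such projects need every functional candidate compared after purification. Your binding assays use membrane preparations, however. You have already measured stability in the environment where the receptor will work, and a detergent ranking would not improve your choice.

Check whether the gap between the top two exceeds the variation between replicate preparations. If it does not, take the one with better expression and ligand affinity closer to wild type. Then hold its membranes in assay buffer at 30 °C for two hours, with wild type alongside. Subtract nonspecific binding and divide the final binding by that of an aliquot kept on ice. If the mutant retains enough to give a steady signal throughout the assay, expand that line.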